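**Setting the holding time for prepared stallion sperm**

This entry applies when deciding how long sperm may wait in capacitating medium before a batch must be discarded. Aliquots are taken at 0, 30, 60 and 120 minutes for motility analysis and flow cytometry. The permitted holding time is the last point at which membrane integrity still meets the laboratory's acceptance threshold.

Avoid live staining here. Motile sperm aggregate and escape counting, which can understate integrity by 20–30 points and condemn good batches early.

1. Treat each aliquot with fixable viability dye for 30 minutes to capture membrane status.
2. Add paraformaldehyde to 2%, because the next step destroys living membranes.
3. Wash, incubate for 10 minutes in 1% Triton X-100, rewash and acquire in Accumax, so that aggregated sperm count individually.
4. Compare with total motility before setting the limit. Integrity more than a few points lower suggests incomplete dispersal, so examine a drop microscopically.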